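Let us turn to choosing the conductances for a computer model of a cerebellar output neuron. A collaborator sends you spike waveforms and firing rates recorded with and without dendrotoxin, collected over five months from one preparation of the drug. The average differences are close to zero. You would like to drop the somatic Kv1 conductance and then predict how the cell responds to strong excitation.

Deleting that conductance assumes that the drug actually blocked it. Yet dendrotoxin may fade within weeks, however carefully it was dissolved and frozen. Your fitting routine would translate weak block into few channels, and every prediction would inherit the mistake.

Before fitting, ask for the stock's age at each recording and plot the responses against it. Shrinking effects point toward lost potency. For null results beyond about four weeks, require evidence that the batch still worked on a known responder in the same apparatus, or request new recordings with fresh toxin. The evidence for four weeks is sparse, so a direct activity check overrides it.

Then ask whether steady current was used to equalize interspike voltage across conditions. Real block may move threshold down just 1.5 to 4 mV, and sodium inactivation in a depolarized cell can erase that difference. Match the voltage in your simulations too.

Remove the conductance only if proven toxin yields intervals excluding meaningful changes. Until then, run your predictions across a range of Kv1 values.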